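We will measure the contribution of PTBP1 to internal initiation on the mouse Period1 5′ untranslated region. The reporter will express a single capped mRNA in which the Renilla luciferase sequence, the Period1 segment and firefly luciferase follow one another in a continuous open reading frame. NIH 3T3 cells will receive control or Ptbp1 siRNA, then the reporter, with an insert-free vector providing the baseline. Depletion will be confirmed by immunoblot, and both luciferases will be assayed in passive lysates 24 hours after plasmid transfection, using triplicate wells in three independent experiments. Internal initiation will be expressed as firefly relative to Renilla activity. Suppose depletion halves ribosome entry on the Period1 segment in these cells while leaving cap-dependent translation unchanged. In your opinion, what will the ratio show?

The reading frame is continuous, with no stop codon after Renilla. Ribosomes starting from the cap will therefore run through the Period1 segment into firefly, making a fusion protein that carries both enzymes. A bicistronic assay depends on those ribosomes terminating, so that firefly reports a separate initiation event.

This matters because cap-dependent initiation usually far exceeds entry on a cellular internal element. If internal entry supplied, as a rough illustration, 10% of the firefly signal, halving it would lower the ratio by only 5%, within ordinary assay scatter. The insert-free vector cannot correct this, since it also makes a fusion, and the insert may alter that protein's activity or stability.

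I expect the ratio to be nearly unchanged by Ptbp1 siRNA, wrongly suggesting that PTBP1 contributes little despite good depletion. Rebuild the reporter with stop codons after Renilla and with firefly starting at its own AUG downstream of the segment. Once cryptic promoter activity and splicing are excluded, the signal above the insert-free baseline should fall by about half.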